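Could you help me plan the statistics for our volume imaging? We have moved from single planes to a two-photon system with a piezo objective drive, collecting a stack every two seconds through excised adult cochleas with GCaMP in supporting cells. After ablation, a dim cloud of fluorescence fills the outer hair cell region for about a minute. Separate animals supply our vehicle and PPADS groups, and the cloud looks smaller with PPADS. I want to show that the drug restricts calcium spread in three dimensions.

Ordinarily you would count bright voxels and compare the groups, but that count can include brightening unrelated to GCaMP. Even indicator-free cochlear epithelium can brighten for about a minute after damage, and PPADS reduces this too. In adults it occurs mainly around the outer hair cells. Collecting stacks does not remove it.

1. Add several GCaMP-negative littermates, since the effect comes and goes. Match age, turn, lesion size, stack depths, gain and power at each depth. Little is known about its size on different instruments, so these animals are your essential reference.

2. In both genotypes, switch to paired lesions at fresh sites before and during PPADS, with some drug-free pairs to check order effects. Variation between animals can hide a drug effect.

3. Subtract background and calculate ΔF against the 30 seconds preceding ablation. Compare genotypes at matching depths, without relying on ratios to dim baselines.

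4. Stain for GFP and check whether the cloud resolves into expressing cells.

Claim restricted calcium spread only where the signal follows those cells, clearly exceeds the negative response, and falls further with PPADS than that response does.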